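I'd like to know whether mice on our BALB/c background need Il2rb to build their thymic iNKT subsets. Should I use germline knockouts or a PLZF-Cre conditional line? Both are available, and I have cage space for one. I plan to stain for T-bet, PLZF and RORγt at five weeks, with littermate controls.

Your second option has to catch cells while they develop. Such tools can cover some stages poorly, and the cells they miss shrink the apparent effect. Reporters in grafted human neural cells show a similar gap: some neurons go dark, possibly making the graft seem less mature. For you, cells that keep the receptor could make a necessary gene look optional, and you might credit the strain.

Take the germline animals. PLZF-Cre can leave iNKT numbers and subsets normal, probably because it removes Il2rb late, incompletely and with CD122 still on the surface. You could trust it only after measuring protein loss stage by stage. Autoimmunity may develop faster on BALB/c, so check its onset and harvest before five weeks if needed, confirm that conventional thymocytes develop normally, and compare absolute subset counts.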